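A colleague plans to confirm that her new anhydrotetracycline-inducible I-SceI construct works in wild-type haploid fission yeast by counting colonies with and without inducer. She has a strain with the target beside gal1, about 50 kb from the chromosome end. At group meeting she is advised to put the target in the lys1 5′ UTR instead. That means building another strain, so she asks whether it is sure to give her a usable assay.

Yes, provided her enzyme cuts efficiently. A break in the lys1 5′ UTR, 10 kb from the chromosome I centromere, greatly reduces survival, and the new strain is worth building.

Her original plan would make a good construct look dead. Nearly every recombination-proficient cell survives efficient cutting beside gal1, with no donor DNA or telomere repeats supplied. The survivors lose about 20 kb inward from the cut and join a DUF999 repeat there to another copy, which is probably what saves them. Her two sets of plates would look much the same whether or not the enzyme worked.

With the lys1 target, she should plate equal numbers of cells with and without 9 μM anhydrotetracycline and divide the induced count by the uninduced count. She should treat no-enzyme and no-site strains identically. She should not expect empty plates, because roughly a quarter of cells can still form colonies. She should build the lys1 strain and accept the construct as active if counts fall sharply only when both enzyme and site are present.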